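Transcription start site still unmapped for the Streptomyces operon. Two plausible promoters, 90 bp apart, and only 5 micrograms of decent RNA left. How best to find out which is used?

My best bet is template-switching 5' RACE, which needs little RNA and will easily resolve starts 90 bp apart.

1. I'll split the DNase-treated RNA into 1 microgram aliquots and rehearse on a poorer prep, keeping at least 2 micrograms in reserve.
2. The gene-specific RT primer should sit about 250 bases beyond the downstream candidate, with a nested PCR primer inside it, so both transcripts give short products.
3. I'll denature 0.5 to 1 microgram with the primer at 70 °C for five minutes, reverse transcribe with a template-switching enzyme and amplify with GC buffer or 5 percent DMSO, alongside a no-RT control.
4. A 2 percent gel will show one band or two, and I'll sequence about ten clones from each. A true start should lie roughly seven bases beyond a plausible -10 box. It could coincide with the start codon, since leaderless transcripts are common in Streptomyces.

A shorter product could also reflect processing or an RT stall. If one appears, I'll use the reserve for adapter-ligation RACE with and without RppH, since primary ends are enriched by treatment. Primer extension would compare promoter strengths better, but could consume everything left.

If RACE fails, I can mutate each -10 box separately in an integrated gusA fusion, which needs no RNA and also confirms any assignment.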